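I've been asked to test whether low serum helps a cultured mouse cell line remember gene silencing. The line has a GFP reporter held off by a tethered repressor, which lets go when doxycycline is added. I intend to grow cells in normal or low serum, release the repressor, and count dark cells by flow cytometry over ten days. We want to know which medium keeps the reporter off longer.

First I need to see whether both cultures start equally silenced. In fission yeast, low glucose and git3Δ increase silencing at a native boundary, yet weaken it at the TetR-Clr4-SET/tetO-gfp+ reporter before release. That defect is known at that one reporter, so for my mouse cells it is a reason to look.

Before doxycycline, I'll run both cultures side by side with identical settings and size gate, overlay the GFP distributions, and repeat with fresh cultures. If low serum reproducibly shifts them toward higher GFP, I'll report a starting defect and leave inheritance unresolved in this assay. Dividing by the initial dark fraction wouldn't make the chromatin equivalent.

Is this sure to give me an answer about memory? No. I can rely on a reproducible shift to tell me that the starts are unequal. Matching starts would still leave growth to consider, because replication dilutes histone marks and fewer divisions can pass for better memory. I'll measure the untreated cultures before committing to the ten-day run.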